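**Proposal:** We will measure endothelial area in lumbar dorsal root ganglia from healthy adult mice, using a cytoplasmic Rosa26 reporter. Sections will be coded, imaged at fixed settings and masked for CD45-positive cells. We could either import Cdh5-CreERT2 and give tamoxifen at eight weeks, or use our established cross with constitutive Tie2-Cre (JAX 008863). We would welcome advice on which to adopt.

**Review:** Most readers will object that Tie2-Cre labels macrophages, but the CD45 mask removes them. A subtler issue is that a constitutive driver permanently marks any lineage that once expressed it, so unsuspected cells can swell the measured area. Constitutive Cdh5-Cre (JAX 033055) does this in your very tissue. It labels nearly all dorsal root neurons, and nodose neurons too, probably through transient embryonic activity. With that strain, switching to adult induction would make sense.

The error requires a driver that recombines in those neurons, however, and yours is the Tie2-Cre strain known to leave dorsal root neurons unlabelled. Importing a line would add breeding and tamoxifen treatment without removing any neuronal signal. Keep the established cross and measure the area as proposed.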